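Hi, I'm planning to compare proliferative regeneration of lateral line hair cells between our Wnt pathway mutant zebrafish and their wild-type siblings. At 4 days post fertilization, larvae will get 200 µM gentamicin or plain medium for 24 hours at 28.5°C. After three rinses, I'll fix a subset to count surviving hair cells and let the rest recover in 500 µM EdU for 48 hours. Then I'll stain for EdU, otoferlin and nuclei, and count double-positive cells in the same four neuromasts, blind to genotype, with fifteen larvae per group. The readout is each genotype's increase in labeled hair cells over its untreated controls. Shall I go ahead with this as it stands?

The readout counts hair cells whose precursors passed through S phase while EdU was present. It measures proliferative regeneration only if the labeling period covers the divisions provoked by injury.

Several possible problems are already handled. Wnt mutants may have smaller neuromasts or different drug sensitivity, and immature hair cells at four days can resist aminoglycosides, but the treated and untreated larvae fixed at washout will reveal major differences in starting number and depletion. Untreated controls account for ordinary growth in each genotype, while fixed neuromast positions and blinding limit counting bias. Fifteen larvae per group is reasonable for a substantial effect.

Timing is harder to dismiss. Adding EdU after washout works for a brief neomycin treatment, because the injury lasts an hour or less and supporting cells have not yet responded. Here the treatment lasts a day. Gentamicin at 200 µM begins killing hair cells within the first few hours, and supporting cells mount much of their proliferative response within roughly a day of that loss. They are largely spared by the drug and need not wait for its removal. Many precursors could therefore finish their last S phase before EdU arrives, then produce unlabeled hair cells during recovery.

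That omission need not be equal between genotypes, since Wnt signaling regulates this very proliferation. A promptly responding wild type could lose more of its response from the count than a delayed mutant, making the mutant appear normal or even better at regenerating. Subtracting untreated controls cannot recover those divisions, and the washout count does not record them.

As written, the experiment risks masking or reversing the genotype difference, so the labeling window should change before it goes ahead. Add EdU at the start of gentamicin exposure, replace it after the rinses and keep it through the 48-hour recovery, with the same 72 hours of labeling in the untreated controls.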